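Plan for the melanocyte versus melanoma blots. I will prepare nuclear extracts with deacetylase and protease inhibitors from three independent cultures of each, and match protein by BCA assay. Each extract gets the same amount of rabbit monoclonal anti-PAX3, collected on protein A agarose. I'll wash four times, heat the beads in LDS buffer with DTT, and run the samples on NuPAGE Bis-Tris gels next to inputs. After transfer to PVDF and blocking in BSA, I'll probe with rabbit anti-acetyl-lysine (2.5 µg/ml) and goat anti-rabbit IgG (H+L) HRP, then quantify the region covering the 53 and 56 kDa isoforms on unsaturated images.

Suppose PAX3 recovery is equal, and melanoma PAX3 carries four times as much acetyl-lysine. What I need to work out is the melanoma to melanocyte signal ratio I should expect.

With equal recovery, the acetyl-PAX3 contribution should be four times as large in the melanoma lanes. The measured ratio will only be four if little else contributes to that region, so I need to consider what else comes off the beads.

Heating in LDS with DTT releases the rabbit anti-PAX3 and separates its chains. The heavy chain runs as a broad band at roughly 50 to 55 kDa, overlapping the 53 and 56 kDa isoforms. My secondary is anti-rabbit IgG (H+L), so it will bind that heavy chain directly, whether or not anything is acetylated.

Could it be small enough to ignore? A typical immunoprecipitation uses micrograms of antibody and probably recovers nanograms of a transcription factor, only some of which is acetylated. The heavy chain should therefore dominate. It is the same in every lane, but it adds to the signal, so it does not cancel in a ratio. If melanocyte acetyl-PAX3 gives S and heavy chain gives H, I will measure (4S + H)/(S + H). That is 1.6 if H is four times S, and about 1.14 if H is twenty times S. Unsaturated images won't help, and all three replicates will share the same bias.

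I should switch to a conformation-specific anti-rabbit secondary or directly HRP-conjugated anti-acetyl-lysine, ideally with the anti-PAX3 crosslinked to the beads. An antibody-and-beads lane without extract will show whether the region is now clear, and a parallel PAX3 blot, also detected without heavy chain interference, will let me normalise for recovery.

As the plan stands, I should expect a strong band in both samples and a ratio close to 1, well short of the true fourfold difference. I can only expect about 4 once the heavy chain signal is removed.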